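What would you do if ultraviolet light produced no extra mutants in a bacterial culture? Most of us would give more. Yet some environmental strains respond strongly to a small dose and scarcely at all to a large one, probably because the large one kills the prospective mutants. The general point is that a weak result can come from either side of a peak, so its weakness doesn't tell you which way to move.

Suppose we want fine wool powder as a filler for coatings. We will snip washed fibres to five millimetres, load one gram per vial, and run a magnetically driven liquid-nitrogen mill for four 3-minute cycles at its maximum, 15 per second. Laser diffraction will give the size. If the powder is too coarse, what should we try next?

The impactor rate is our dose, and fine particles are our mutants. Having sampled only the top, we may already be over the hill, and could waste days before declaring wool unmillable. The mechanisms differ, of course, and wool needs its own test. But dried root ends up roughly twice as coarse at 15 as at 10, for reasons unproven, and piling on cycles brings no recovery.

So slow down before you grind longer, because the finest powder can lie at an intermediate rate. Hold load and time constant, and try 8, 10 and 12 alongside 15. Keep those steps small, since the optimum may be narrow. Verify it with new loads, and adjust duration last.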